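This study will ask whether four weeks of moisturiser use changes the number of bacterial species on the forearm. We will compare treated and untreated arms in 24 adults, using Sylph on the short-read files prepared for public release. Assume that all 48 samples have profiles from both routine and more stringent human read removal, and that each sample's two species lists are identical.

Host filtering can alter richness: strictly refiltering nasal reads after default Bowtie2 against GRCh38 eliminates about two-thirds of Sylph's detections. Here, however, every sample yields the same species either way, so the choice cannot affect our outcome and needs no further investigation.

We will use the release files throughout, filtered against T2T-CHM13 with Bowtie2 `--very-sensitive-local`, mates unpaired, and pairs removed when either mate aligns. We will subtract each participant's untreated count from the treated count, test those paired differences, and report the result with the filter details.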